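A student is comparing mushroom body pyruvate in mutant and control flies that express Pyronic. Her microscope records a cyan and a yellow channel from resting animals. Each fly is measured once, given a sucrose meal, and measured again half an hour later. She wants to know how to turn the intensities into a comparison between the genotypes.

Each background-corrected channel equals sensor amount multiplied by a factor that depends on FRET. Dividing gives R = YFP/CFP and cancels the amount. Pyruvate binding reduces FRET, so R falls as pyruvate rises.

Resting differences in R persist through brief cold paraformaldehyde fixation, which makes live imaging unnecessary for a single genotype snapshot. Here, however, each fly supplies a second reading after feeding, so it must stay alive. Image live as usual, calculate ΔR/R = (R_after − R_before)/R_before for each fly, and compare genotypes. Negative values indicate increased pyruvate.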